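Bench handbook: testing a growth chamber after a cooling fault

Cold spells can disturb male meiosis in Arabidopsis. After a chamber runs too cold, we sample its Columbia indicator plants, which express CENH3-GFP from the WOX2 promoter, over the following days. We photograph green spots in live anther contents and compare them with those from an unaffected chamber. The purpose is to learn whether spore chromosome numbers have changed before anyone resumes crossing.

1. Let exposed meiocytes develop into late uninucleate microspores, because WOX2-driven labeling begins only then. Sampling immediately misleads, since meiocytes, tetrads and young spores contain a centromere-like autofluorescent dot until the mid-uninucleate stage.
2. Check that equally developed nontransgenic spores have lost that dot, using unchanged settings, because other labs' experience is mixed.
3. Pick enlarged, vacuolate spores without doublets, since their single decondensed nucleus keeps centromeres distinguishable.
4. Count across the whole nuclear depth to avoid missing dots, then compare chambers. Five is normal, while nine or ten suggests an unreduced spore.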